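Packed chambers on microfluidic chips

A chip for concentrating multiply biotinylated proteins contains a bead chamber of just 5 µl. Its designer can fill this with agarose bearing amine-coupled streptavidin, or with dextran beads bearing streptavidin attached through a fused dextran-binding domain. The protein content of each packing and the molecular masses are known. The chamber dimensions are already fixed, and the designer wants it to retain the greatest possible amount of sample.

Compare packings by multiplying ligand density, in nmol of complete tetramer per ml, by targets bound per tetramer. Reasonable first guesses are 1.0 target after amine coupling and 1.5 after oriented anchoring. The oriented packing looks superior per molecule, but its beads may saturate with only a third as many molecules, leaving it with half the capacity. Choose the larger product. These guesses have limited support and may fail with brief contact, so overload a chamber at its operating flow and subtract the escaping protein, including washes, from the input.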